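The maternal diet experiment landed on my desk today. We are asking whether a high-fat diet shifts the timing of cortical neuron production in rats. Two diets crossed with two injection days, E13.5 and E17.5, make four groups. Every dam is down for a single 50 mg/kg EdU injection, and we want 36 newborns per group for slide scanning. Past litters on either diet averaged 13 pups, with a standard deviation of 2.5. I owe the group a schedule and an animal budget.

My records account for diet, but they say nothing about EdU. It injures cells as they go on dividing, and one 50 mg/kg injection can mean fewer pups at delivery. Budgeting on 13 could leave every group short, and I cannot assume the E17.5 groups would be spared.

My main decision is therefore to use 25 mg/kg throughout, with the sperm-positive day defined as E0.5. Doses from 10 to 25 mg/kg generally label neurons well at little cost to litter size.

Next comes detection, which is where I will turn if scans look dim. I will permeabilize 50 µm floating sections and stain for 30 minutes in a fresh mixture made in this order: PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Any in situ hybridization goes beforehand.

Then I need the expected yield, m = 13 × r, with r being the share of pups retained. I can start with r near one. If anyone insists on the original dose, we must measure r in a pilot and score lost litters as zero.

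For about 95% assurance, the dams per group, n, must satisfy n × m − 1.645 × 2.5 × √n ≥ 36. Three give about 32 and four give about 44, so I need 16 dams overall. Purely as scenarios, r = 0.75 would make that 20, and r = 0.5 would make it 32. Each group needs independent litters, and since diet is assigned to mothers, I must check statistical power separately.

Finally, I will schedule staggered cohorts. In the first, I will compare live births with each diet's records and look for deep-layer labeling from E13.5 and upper-layer labeling from E17.5. If pups are few and staining is strong, I will shift toward 10 mg/kg. The threshold is uncertain, especially on an altered diet, and normal counts cannot rule out harm to labeled neurons.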